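The mpeg1.1:GFP reporter is supposed to pull macrophages out of dissociated zebrafish larvae. I've been reading that several other immune cell types switch it on too, so a change in the mixture can resemble a change in macrophages. Rechecking GFP can't expose this, since no label can audit itself.

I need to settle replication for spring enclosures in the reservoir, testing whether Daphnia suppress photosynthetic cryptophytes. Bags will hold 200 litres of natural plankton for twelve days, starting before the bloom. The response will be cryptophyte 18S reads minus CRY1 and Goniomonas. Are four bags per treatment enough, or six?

My response also hangs on one identifier, so it will move with every population sharing it. The retained reads are my GFP gate, and the extra occupants are probably cryptophytes without chloroplasts, which can dominate before a bloom. I would overstate the phototrophs, and might report grazing on heterotrophs as grazing on algae. Six bags would only make that error more precise.

Subtracting CRY1 and Goniomonas doesn't isolate photosynthetic cells, so my response must be cells scored for plastids. I'll preserve water from every bag on every date, count chloroplast-bearing cryptophytes in settling chambers, and score CryptoB-labelled cells for autofluorescence. No fixed correction will do, because the plastidic fraction shifts. I'll choose the number of bags from the variance of pilot plastidic counts.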